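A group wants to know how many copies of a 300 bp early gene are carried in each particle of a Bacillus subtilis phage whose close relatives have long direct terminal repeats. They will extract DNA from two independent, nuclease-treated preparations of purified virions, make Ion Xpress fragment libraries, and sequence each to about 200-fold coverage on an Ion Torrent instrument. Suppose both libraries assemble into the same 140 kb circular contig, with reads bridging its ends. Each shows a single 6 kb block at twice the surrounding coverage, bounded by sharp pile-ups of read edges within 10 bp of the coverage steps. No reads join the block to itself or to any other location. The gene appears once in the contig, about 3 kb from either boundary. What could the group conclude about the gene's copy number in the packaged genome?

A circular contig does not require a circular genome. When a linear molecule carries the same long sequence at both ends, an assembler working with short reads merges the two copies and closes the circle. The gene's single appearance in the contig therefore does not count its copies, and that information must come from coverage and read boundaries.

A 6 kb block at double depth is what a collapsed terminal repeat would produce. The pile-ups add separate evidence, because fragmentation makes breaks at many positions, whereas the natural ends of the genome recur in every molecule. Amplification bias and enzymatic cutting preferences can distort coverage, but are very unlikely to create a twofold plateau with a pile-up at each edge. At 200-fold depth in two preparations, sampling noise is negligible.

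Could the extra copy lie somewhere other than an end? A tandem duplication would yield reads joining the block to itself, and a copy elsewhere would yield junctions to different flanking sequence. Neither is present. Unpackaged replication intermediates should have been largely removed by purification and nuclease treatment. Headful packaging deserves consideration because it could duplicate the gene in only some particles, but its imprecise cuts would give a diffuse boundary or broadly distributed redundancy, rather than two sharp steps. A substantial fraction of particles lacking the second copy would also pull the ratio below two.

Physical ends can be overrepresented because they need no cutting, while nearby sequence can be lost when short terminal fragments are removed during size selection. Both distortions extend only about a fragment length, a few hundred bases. Could such a loss have shifted the apparent boundaries? If terminal sequence is missing from the library, the pile-up and the coverage step move inward together, and a second library made the same way can repeat the shift. Their agreement within 10 bp therefore does not show how close either lies to the true end. The positions are approximate, and 6 kb is a likely minimum for the repeat.

That would matter for naming the terminal bases, but this gene is only 300 bp long and lies about 3 kb inside both boundaries. An error of even a few hundred bases leaves it wholly within the repeat, and true ends lying further out would only widen its margin. Mapping the termini exactly would not change the count.

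The twofold coverage, the two sharp edges and the absence of new junctions all agree with the architecture of the phage's relatives. The group can conclude, without further experiments, that the packaged genome is a linear molecule of roughly 146 kb carrying two copies of the gene, one in each direct terminal repeat.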